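Dear colleague,

A spot of blood dried on a card looks inert, yet its NAD+, a common metabolite, declines over days. In water extracts of the card, NAD+ can actually rise in the freezer, probably because surviving enzymes make it from related molecules.

Similarly, during hours of cold incubation with beads, a shortened protein can disappear from a cell extract while its full-length version survives, possibly through the proteasome, the cell's disposal machinery. It then seems a poor binder. In both cases, preparing the sample fails to halt its chemistry.

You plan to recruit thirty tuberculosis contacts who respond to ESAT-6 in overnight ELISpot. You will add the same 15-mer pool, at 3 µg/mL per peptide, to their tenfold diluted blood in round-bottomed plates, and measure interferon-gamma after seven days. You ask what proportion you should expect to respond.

Your antigen will also spend a long time among working enzymes, and whatever they consume is unavailable later. Like the shortened protein, your peptides may vanish and so look unrecognised, since dividing cells need continued stimulation. Expect possibly far fewer responders than ELISpot suggests, with many readings near background. I can't give a proportion, because findings vary between laboratories.

Pools that succeed overnight can fail in week-long whole blood, probably because its proteases destroy them. Inhibitors can protect a cell extract, but might disturb your living cells. Instead, order recombinant ESAT-6 and use 5 µg/mL, with endotoxin under about 0.1 EU/mL. Before recruiting, compare it with the pool, overnight and at day seven, in a few sensitised and unexposed people. If the pool works only overnight, reserve it for ELISpot.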